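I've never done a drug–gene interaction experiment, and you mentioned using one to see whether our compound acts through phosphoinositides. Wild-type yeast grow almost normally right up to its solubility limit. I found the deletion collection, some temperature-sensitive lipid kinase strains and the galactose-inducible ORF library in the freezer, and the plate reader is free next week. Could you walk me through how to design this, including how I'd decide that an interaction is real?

Start with the temperature-sensitive kinase strains. Healthy wild-type growth is no obstacle, since cells already short of a lipid may reveal an effect that normal cells tolerate.

- Choose mss4 for PI(4,5)P2, and stt4 and pik1 for plasma membrane and Golgi PI4P, each with its matched parent. Add sac1, inp51, vps34 and fab1 deletions, plus a couple of unrelated, similarly slow mutants. If your compound is an aminoglycoside, avoid kanMX-marked strains, including the deletion collection, since the marker can confer resistance.
- First grow the temperature-sensitive strains without compound at about 25, 30, 33 and 35 °C. Pick a temperature giving 70 to 80% of the parent's growth rate.
- Dilute log-phase cultures to OD600 0.05 in 150 µL per well. Test vehicle and five twofold dilutions from the highest concentration soluble in your medium, with DMSO constant at 1% or less.
- Read every 15 minutes for 24 to 48 hours with shaking. Fill edge wells with medium, include compound-only blanks to catch precipitation, and repeat from independent colonies on three days.

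To judge an interaction, express exponential growth rates relative to untreated wild type. Independent effects should multiply: if the mutant grows at 0.80 and treated wild type at 0.95, you expect 0.76 together, so 0.40 would be a strong interaction. Test the strain-by-drug term in an ANOVA on log growth rates, with day as a block and correction for multiple strains. I would believe a shortfall of about 20% or more that repeats, increases with dose, is absent from the unrelated mutants, and disappears when you restore the gene.

Then use individual ORF clones to ask whether increasing lipid supply rescues a sensitive strain. Also try the reverse with PLC1 in wild type: extra phospholipase C consumes PI(4,5)P2, so it should sensitize cells to a compound that sequesters what remains, but not to an unrelated stress such as Congo red. Pregrow in raffinose, induce with 2% galactose, and compare with empty vector in the same medium, with and without compound, since overexpression can itself be toxic and galactose can alter drug sensitivity.

If nothing responds, retry in a pdr1 pdr3 background to reduce efflux before screening the whole deletion collection. A hit implicates the pathway, but distinguishing enzyme inhibition from lipid binding will take a biochemical assay.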